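A microbiologist would naturally assume that the indole dose which shields normal Pseudomonas from an antibiotic is the right dose for testing mutants. Yet some mutants are protected only at higher or lower doses, possibly because indole both stresses and defends cells. A shifted response gets mistaken for a missing one.

A biochemist may likewise compare a yeast polysaccharide and its carboxylated form in a single buffer. The modified form binds a lectin poorly, but extra calcium repairs part of the deficit, for uncertain reasons. In both fields, altering the subject also alters the conditions it needs.

Worked case

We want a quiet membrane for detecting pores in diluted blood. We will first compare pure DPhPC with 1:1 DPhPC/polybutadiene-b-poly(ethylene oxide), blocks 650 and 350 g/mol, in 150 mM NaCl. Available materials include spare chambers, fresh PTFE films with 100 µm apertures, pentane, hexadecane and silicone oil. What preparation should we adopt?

Adding polymer creates a variant that cannot be assumed to share its parent's working range. The hybrid stands where the mutant and modified polysaccharide stood, with aperture oil in place of indole or calcium. An unsuitable lipid recipe would inflate its baseline and could cost us the more blood-tolerant membrane.

Which oil suits it is a matter of observation. A qualitative report has this hybrid leaking with hexadecane/silicone oil and sealing with hexadecane alone, while DPhPC works with either. No dose series is therefore needed.

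Choose a silicone-free chamber and pretreat every aperture, including the controls, with 4% v/v hexadecane in pentane. Wait two minutes, add buffer and then membrane material at 5 mg/mL in pentane, and lower and raise the buffer past the aperture. After five to ten minutes, check capacitance and aim for leak below 0.1 nS before adding pores or blood.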